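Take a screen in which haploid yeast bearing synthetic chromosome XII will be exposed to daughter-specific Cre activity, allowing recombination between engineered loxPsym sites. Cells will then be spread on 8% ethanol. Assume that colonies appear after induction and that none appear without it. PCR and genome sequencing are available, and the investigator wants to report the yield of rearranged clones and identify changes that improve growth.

**1. Does the colony count give the yield?**

No, it overstates it. In this system, roughly three quarters of survivors look unchanged by PCR despite an empty control, and sequencing usually finds no rearrangement in those examined.

**2. How should the yield be measured?**

Retest about 20 random survivors on ethanol beside the parent, and compare their PCR products across loxPsym sites. Tighten selection if tolerance vanishes. If nearly all are tolerant and changed, continue and confirm each keeper. If many look parental, sequence several at random. Calculate p + (1 − p)q, where p is the PCR-changed fraction and q is the rearranged fraction of sequenced negatives, and give counts and uncertainty. Rearranged negatives call for a better PCR panel.

**3. What if the negatives are clean?**

Genotype every candidate, or select simultaneously for ethanol tolerance and a heritable Cre reporter, such as an inversion that activates LEU2. Reporter-selected keepers still need genotyping. To establish which change improves growth, map it by backcrossing and recreate it in the parent.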